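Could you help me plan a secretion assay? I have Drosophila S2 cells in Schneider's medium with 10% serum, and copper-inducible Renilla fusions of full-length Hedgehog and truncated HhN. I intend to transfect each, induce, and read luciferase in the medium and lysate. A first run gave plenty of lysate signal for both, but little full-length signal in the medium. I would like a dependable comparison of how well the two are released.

The most important change is to add cholesterol before and during expression. Hedgehog consumes cholesterol as it cleaves itself, insect cells cannot make sterols, and serum may supply too little for an overexpressed protein. Uncleaved precursor stays largely in the endoplasmic reticulum and adds to your lysate signal. What looks like retention by the cholesterol anchor may therefore be protein that never received one.

1. Once transfection is complete, add water-dispersible cholesterol concentrate to complete medium at the supplier's 1× strength, or 4 µL per mL of a 250× stock. Five days of supplementation before induction is a workable schedule. Start earlier if your experiment is short.

2. Supplement both constructs at every medium change. Induce for 36 hours in fresh medium containing cholesterol and 100 µM copper sulfate.

3. Pilot 0, 0.5×, 1× and 2×. Include carrier alone if possible, since cyclodextrin and other carriers could affect release. Coexpress cytoplasmic firefly luciferase to monitor health.

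4. Blot lysates for the signalling domain. The processed fusion runs near 56 kDa and the precursor near 80 kDa. Calculate f = processed/(processed + precursor), and choose the lowest dose at which f plateaus with healthy cells.

5. Calculate R = medium activity/lysate activity. If cholesterol was limiting, f and R should rise for full-length Hedgehog, while R for HhN should not.

6. Report R with f and the dose. R/f approximates release relative to mature cellular protein, provided both forms are equally luminescent and only processed protein leaves. If half the lysate protein is precursor, R understates this about twofold.

Even the corrected comparison does not measure anchor strength. HhN traffics differently and accumulates in the endoplasmic reticulum and Golgi, so it is not a freely secreted baseline.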